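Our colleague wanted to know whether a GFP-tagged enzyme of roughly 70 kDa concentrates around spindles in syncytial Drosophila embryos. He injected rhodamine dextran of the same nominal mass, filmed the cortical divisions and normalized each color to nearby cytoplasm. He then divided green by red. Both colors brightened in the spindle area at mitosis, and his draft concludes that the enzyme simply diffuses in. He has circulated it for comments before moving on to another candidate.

The red channel brightened too, and that channel is his denominator. If a reference concentrates f-fold, the protein's corrected value falls by the same factor. Two equally enriched molecules give a ratio of one, just as two passive ones do.

There is good reason to question this reference. Dextran concentrates in the spindle region of C. elegans embryos once the nuclear envelope opens, while polyethylene glycol (PEG) and free fluorescent proteins do not. Its brightness therefore cannot simply be credited to space cleared of organelles. Large and small dextrans gather at nearly the same time, so he should change the polymer before adjusting size. The evidence is narrow, the cause is unknown and flies may behave differently. We recommend the following repeat.

1. Start with nonreactive rhodamine-PEG at 20–40 kDa. This range is an estimate that allows for PEG being bulkier than folded protein.
2. Inject it alone, allow it to spread evenly and verify that interphase nuclei exclude it.
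3. Follow its spindle-to-cytoplasm ratio, which should climb to about one and stop. Replace the dye or polymer if it goes clearly higher.
4. Compare the plateau with embryos expressing free GFP. Ignore GFP's timing, since it already enters intact nuclei.
5. Film the enzyme with the accepted tracer, align divisions on tracer entry and measure spindle means without bright centrosomes.
6. Obtain N for each color by dividing by cytoplasm in the same frame, as these movies lack an early uniform baseline.
7. Plot both curves and compute E = N_enzyme/N_PEG over the tracer plateau. This correction is logical but unvalidated, so report N as well and revisit the tracer if the enzyme's N and E differ much.

An E above one would overturn his conclusion without establishing specific binding. The dextran movies can stay as a separate comparison for nonspecific accumulation, but they do not justify dropping the enzyme.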